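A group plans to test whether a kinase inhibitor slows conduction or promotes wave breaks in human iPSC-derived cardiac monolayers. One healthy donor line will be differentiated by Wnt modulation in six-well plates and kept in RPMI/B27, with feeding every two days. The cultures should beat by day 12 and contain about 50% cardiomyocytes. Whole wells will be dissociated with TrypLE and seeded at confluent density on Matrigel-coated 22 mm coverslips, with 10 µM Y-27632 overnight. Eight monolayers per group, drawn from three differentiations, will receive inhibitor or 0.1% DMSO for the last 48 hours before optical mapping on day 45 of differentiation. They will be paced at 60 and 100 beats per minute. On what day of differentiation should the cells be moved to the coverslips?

The tempting choice is about day 38, which leaves a week for recovery and keeps time on glass short. Whether that works depends on what would come out of your wells at that age.

By then, the cardiomyocytes will have spent weeks alongside a large population of other cells, some of which deposit collagen. TrypLE digests that matrix poorly, and older myocytes with organized myofibrils tolerate prolonged digestion and pipetting less well. You would risk seeding clumps, damaged myocytes and a disproportionate share of hardy nonmyocytes. Starting from only 50% cardiomyocytes, there is little margin for such losses. A coverslip could look confluent yet conduct through a patchy network, producing slow conduction and wave breaks even with DMSO.

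Shortly after beating begins, the cultures should separate more gently, spread more evenly and have weeks to establish junctions. The strongest objection is that nonmyocytes could overgrow the coverslips. However, they can also multiply in the original wells, and because you transfer whole wells without purification, waiting would not remove them. Confluent seeding in serum-free medium should limit their expansion, though it will not stop it.

A month on Matrigel-coated glass also risks peeling. That is a real cost, but it is visible before dosing, whereas poor coupling may only emerge during mapping. Immaturity is little reason to wait, since the cells are mapped on day 45 either way, and overnight Y-27632 will be long gone on either schedule.

I would move the cells on about day 15, using the same day for all three differentiations, then begin treatment on day 43. I expect more uniform conduction and more reliable capture at both pacing rates than after a late transfer. I am moderately confident in transferring early, and less sure that the exact day matters.

As one precaution, take a few spare coverslips from the first differentiation through to about day 40 and confirm that they remain attached and conduct without breaks at 100 beats per minute before you dose the rest.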